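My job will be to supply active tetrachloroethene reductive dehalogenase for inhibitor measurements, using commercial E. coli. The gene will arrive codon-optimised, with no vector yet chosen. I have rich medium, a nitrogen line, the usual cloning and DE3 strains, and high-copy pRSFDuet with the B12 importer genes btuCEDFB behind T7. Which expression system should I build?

Rare codons shouldn't trouble me, given the optimised gene.

I notice that I'm about to eliminate several options because one part would supposedly be dead in them. Things called dead are often only turned down, and many weak sources can make a strong one. MRI room lights can interfere with scans even when switched off, probably because their power supplies stay live.

Likewise, my uptake plasmid would still be there in quantity in a strain without T7 polymerase, perhaps transcribed enough by the host to be useful. If I count it as zero, I'll default to BL21(DE3) and may blame the enzyme for weak activity.

I'll start with trc in DH5α, which can do substantially better even on native uptake, and add the helper anyway. It can about double cobalt loading and activity there, though the explanation is unproven. I'll use 1 µM hydroxocobalamin, add iron and cysteine, and induce anoxically at 15 °C overnight with 1 mM IPTG. Since enzymes differ, I'll check activity against BL21(DE3) and an empty helper vector, then measure cobalt occupancy.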